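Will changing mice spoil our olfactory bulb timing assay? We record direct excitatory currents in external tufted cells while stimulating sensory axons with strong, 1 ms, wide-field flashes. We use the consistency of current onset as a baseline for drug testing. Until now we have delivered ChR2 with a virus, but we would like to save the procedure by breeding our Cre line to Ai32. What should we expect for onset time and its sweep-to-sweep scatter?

**Best answer:** Expect that the currents may start later but stay about equally consistent.

People often reason that less opsin means slower activation and therefore sloppier timing. However, a bright flash can bring weakly expressing axons to threshold late by almost the same amount each time. That shifts the mean without widening the distribution: SD(L + c) = SD(L). Having many axons contribute probably helps too. Your precision baseline may well survive, although your latency baseline will need replacing.

Record a few pilot cells by each route with matched light, temperature and solutions. Find the onset in every sweep, without averaging traces, and calculate each cell's mean and standard deviation. Compare the two quantities separately, using Mann–Whitney tests and confidence intervals. Afterwards, compare drug-treated cells only with controls from the same route.

Do run the pilot, because the support for unchanged jitter is modest and comes from a striatal pathway. If you see extra scatter or failures, check for drift across sweeps and try a range of light powers, since you may be near threshold.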